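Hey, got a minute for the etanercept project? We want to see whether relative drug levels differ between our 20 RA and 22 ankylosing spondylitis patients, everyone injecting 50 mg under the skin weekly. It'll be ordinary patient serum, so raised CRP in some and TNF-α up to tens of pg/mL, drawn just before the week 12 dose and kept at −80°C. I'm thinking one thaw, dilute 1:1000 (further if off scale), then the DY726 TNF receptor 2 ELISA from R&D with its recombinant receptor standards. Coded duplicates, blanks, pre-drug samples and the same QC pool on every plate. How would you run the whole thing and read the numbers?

Etanercept is the extracellular part of TNF receptor 2 fused to Fc, so the kit will see both drug and the patient's own soluble receptor. The amounts settle whether that matters. Troughs are roughly 1 to 3 µg/mL, against a few ng/mL of native receptor, so even with inflammation the background is around 1% or less. TNF at tens of pg/mL could occupy only a tiny fraction of the drug, and your dilution makes serum effects from CRP negligible.

The curve tops out at around 500 pg/mL, so expect many samples to need more than 1:1000. I'd try a few sera at 1:1000, 1:5000 and 1:20,000, diluting stepwise in reagent diluent, and pick a dilution where the corrected values agree. Then mix both diagnoses on each plate, keeping each patient's pre-drug sample alongside. Those should read at or near blank. Fit a four-parameter curve, repeat duplicates differing by more than about 15%, and use the QC pool to track plate drift.

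The dimeric drug may respond differently from the receptor standard, but that factor is shared by both groups and cancels in a ratio. Report dilution-corrected receptor equivalents, compare the log values, and give the ratio of geometric means with its confidence interval, remembering that 42 patients could miss a modest difference.

Run that way, your plan will give a valid comparison of relative trough etanercept levels between the two groups.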